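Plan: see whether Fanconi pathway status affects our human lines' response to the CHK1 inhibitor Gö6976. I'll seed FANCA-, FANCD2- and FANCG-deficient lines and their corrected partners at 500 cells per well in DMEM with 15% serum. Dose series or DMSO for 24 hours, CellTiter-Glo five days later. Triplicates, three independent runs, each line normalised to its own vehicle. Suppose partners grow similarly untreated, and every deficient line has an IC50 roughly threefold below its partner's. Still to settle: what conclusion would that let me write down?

My final number is light from ATP, so I'll trace how a dose becomes that signal. The compound first meets 15% serum, where some will bind protein. That can raise the nominal IC50, but both members of each pair see the same medium, so the ratio should hold. Free drug then enters the cells for 24 hours. A faster-cycling line would send more cells through S phase during that window, but the partners grow similarly, so I have no reason to expect unequal exposure.

Inside the cell, the compound can bind more than CHK1. Gö6976 also potently inhibits conventional PKC isoforms and some other kinases. CHK1 is a sensible explanation, because cells lacking Fanconi repair should lean harder on the replication checkpoint. Still, correcting the Fanconi gene identifies the genotype that matters without identifying the drug's target. That limits my wording about mechanism but leaves the sensitivity difference intact.

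Over the next five days, dead cells lose their ATP, arrested cells stay behind and survivors multiply. Could vehicle wells plateau and distort the curves? From 500 cells, roughly four to six doublings give 8,000 to 32,000, so the fastest lines might approach confluence in a 96-well plate. Similarly growing partners would be compressed similarly, however, and I can't see that creating a threefold shift in the same direction in three pairs. At lysis, the ATP reflects the remaining viable cell mass, combining death and slowed growth.

I can write that FANCA-, FANCD2- and FANCG-deficient lines are each about threefold more sensitive to Gö6976 than their corrected partners, measured by ATP-based viability five days after a 24-hour exposure. Fanconi pathway deficiency therefore sensitises these lines to the compound, consistent with greater reliance on CHK1. To claim CHK1 dependence outright, I would reproduce the difference with CHK1 knockdown or an unrelated selective inhibitor.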